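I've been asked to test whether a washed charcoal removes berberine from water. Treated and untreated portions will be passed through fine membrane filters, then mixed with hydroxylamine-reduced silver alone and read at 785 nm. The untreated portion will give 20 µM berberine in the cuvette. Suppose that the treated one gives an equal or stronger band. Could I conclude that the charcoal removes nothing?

Stray charcoal absorbing the laser is the obvious concern, but filtration deals with that.

What bothers me is that I'd be starting with a large amount of something that drives the detection process itself. Past an optimum, reducing the drive raises the output. Gourd seeds soaked in gene-silencing bacteria give more silenced seedlings with a dilute suspension than a dense one, possibly because they suffer less stress.

Berberine aggregates my silver, so the charcoal would be easing an overdose. Removing half could leave the band unchanged, and removing 95% would strengthen it. I could dismiss an excellent adsorbent.

The signal peaks near 1 µM, lies several times lower at 10–100 µM, and disappears at 0.1 µM. I'll therefore run a dilution series of each portion, including the twentyfold dilution that brings the control to 1 µM. I'll follow the strength of the 700 nm extinction band, since neither simple clumping nor calculated coverage marks the peak. If the charcoal works, the treated portion should need less dilution to peak, or only fade when diluted.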